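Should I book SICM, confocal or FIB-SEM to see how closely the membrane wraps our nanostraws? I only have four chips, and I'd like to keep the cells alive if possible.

Book confocal first, then FIB-SEM on the same chips if you need the actual gap. Confocal shows wrapping in live cells, but only electron microscopy resolves a cleft of tens of nanometres, and that means fixing them. Skip SICM, which sees the top of the cell and can't reach the interface underneath.

1. Use one chip to settle the labelling and imaging. A membrane-targeted fluorescent protein is cleanest, while CellMask is quicker but internalises, so image within about 30 minutes.
2. Image two more live at 37 °C, using a high-NA water objective and 0.2 to 0.3 µm steps. Use a dipping lens if the chips are opaque. Wrapping appears as bright spots or sleeves at the straws, and an unlabelled area or reflection channel helps distinguish these from scatter.
3. Record the cell positions, then fix those two immediately in 2.5% glutaraldehyde. Stain with osmium and use thin-layer resin embedding, since drying can distort the gap. Section several straws in at least three cells per chip.
4. Keep the fourth in reserve.

If you only need to know whether the membrane wraps, and roughly how far down, stop after confocal and keep your cells. Otherwise, talk to the FIB operator before seeding, and rehearse the preparation on cells grown on a flat offcut.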